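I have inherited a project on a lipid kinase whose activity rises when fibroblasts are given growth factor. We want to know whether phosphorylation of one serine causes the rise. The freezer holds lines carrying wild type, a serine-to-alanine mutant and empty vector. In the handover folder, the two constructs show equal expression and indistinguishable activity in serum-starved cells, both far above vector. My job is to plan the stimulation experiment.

Do I need another construct first? I would if alanine had crippled the enzyme, because a dead enzyme ignores growth factor whether or not the phosphate matters. Alanine reportedly does this at Ser-505 of phospholipase D1, where glutamine removes the site and spares resting activity. That rests on limited evidence, but it is why I make both substitutions at an untested site and let basal activity decide.

This site has already been tested, though. The fraction retained is (mutant − vector)/(wild type − vector), and the starved-cell measurements put it at about one with expression matched. Alanine has passed, so I will use the lines I have.

I will assay all three with and without growth factor, in independent replicates, and report absolute activities beside fold changes. I also need blots showing that the upstream kinase still switches on and that the mutant's phosphorylation falls. If those hold and the mutant fails to respond, I can read that in the ordinary way, as support for phosphorylation driving the rise.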